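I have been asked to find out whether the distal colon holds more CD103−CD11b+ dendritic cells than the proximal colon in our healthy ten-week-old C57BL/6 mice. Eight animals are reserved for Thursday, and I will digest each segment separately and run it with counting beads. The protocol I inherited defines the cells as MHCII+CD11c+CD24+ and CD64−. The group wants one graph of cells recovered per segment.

My first instinct is to run the inherited gate and plot the totals. But around 30% of that colonic gate is CD14+, partly dendritic cells (DCs) and partly macrophages negative for CD64, F4/80, CD88 and CX3CR1. Their proportions vary by region, which could distort my comparison. Throwing out everything CD14+ would cost me real DCs, especially distally.

So I need CD14 and CD26 in separate channels. From live, lineage-negative CD45+MHCII+ cells, I'll drop Ly6C+, CD64+ and CD88+ events, take CD11c+CD24+, then take CD103−CD11b+. On the CD14/CD26 plot, I'll set boundaries with staining controls, using CD103+ DCs and conventional macrophages as landmarks.

Both CD26+ populations count as DCs, whether or not they have CD14. The CD14+CD26− cells get tallied as macrophages. My graph will show the parent count times the summed DC fractions, measured in every segment of every mouse.

Only one lab's evidence supports these identities, so I'll also sort a few cells and check that the presumed macrophages are vacuolated and ingest zymosan.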